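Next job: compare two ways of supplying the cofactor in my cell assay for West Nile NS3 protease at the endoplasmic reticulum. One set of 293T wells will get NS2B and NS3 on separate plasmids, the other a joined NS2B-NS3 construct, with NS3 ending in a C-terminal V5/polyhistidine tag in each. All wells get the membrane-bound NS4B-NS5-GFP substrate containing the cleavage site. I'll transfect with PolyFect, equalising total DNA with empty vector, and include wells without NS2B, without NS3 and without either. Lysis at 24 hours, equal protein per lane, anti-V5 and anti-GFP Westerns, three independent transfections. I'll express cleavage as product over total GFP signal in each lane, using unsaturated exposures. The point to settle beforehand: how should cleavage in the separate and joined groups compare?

The protease domain occupies roughly the first 180 residues of NS3, with the helicase following it. NS2B is an ER membrane protein whose hydrophilic segment wraps around the protease, supports its folding and completes the substrate-binding site. It also holds NS3 at the membrane, where the substrate sits. The joined construct delivers both partners together at 1:1 and cleaves its own NS2B/NS3 junction, leaving them associated. Separate plasmids yield essentially the same complex, but both must be expressed in the same cell and the proteins must find each other. Co-transfected plasmids usually enter cells together, though in variable proportions.

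Could the V5/His tag distort the comparison? It would have to hinder one arrangement more than the other. It is short, sits beyond the helicase, away from the cofactor-binding region, and is identical in both groups. After self-cleavage, both contain essentially the same tagged NS3, so there is no good reason to change it.

Both groups should therefore cleave the substrate, and the joined construct should do at least as well, probably better, because assembly is more efficient and every NS3 comes with its cofactor. The size of the advantage can't be predicted, and it may be small if both groups process most of the accessible substrate by 24 hours.

On the anti-GFP blot, expect full-length NS4B-NS5-GFP to give way to the smaller NS5-GFP product in both groups. Wells lacking NS2B, NS3 or both should show little or no specific product. On the anti-V5 blot, expect NS3 at roughly 70 kDa in both groups, possibly with some precursor at roughly 85 kDa in the joined lanes.

Compare the cleaved fractions within each of the three transfections, alongside the V5 signal. More cleavage at similar NS3 levels would indicate that joined expression puts a larger share of NS3 into active complexes, while proportionally more V5 would point to better expression or stability.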